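A well-fed yeast cell divides about every ninety minutes. If you measure its self-digestion, or autophagy, by the buildup of an activated enzyme, an active mutant can look ordinary, probably because division keeps diluting the enzyme. Halt division and the signal emerges.

Now picture a mammalian cell swallowing a receptor for the cytokine IL-10. Micrographs seldom catch that receptor in compartments bearing an autophagy marker, probably because its visits are brief. Slow down trafficking and degradation, and you see plenty. In both cases, a busy process seems to leave little behind because its evidence keeps draining away.

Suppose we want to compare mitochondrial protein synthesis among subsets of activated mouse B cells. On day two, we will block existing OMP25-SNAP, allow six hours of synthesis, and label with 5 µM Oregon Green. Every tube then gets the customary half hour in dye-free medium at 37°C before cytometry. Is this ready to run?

We too would be judging an inflow from a pool with an open drain, and the subset that drains fastest would look least productive. Green protein is our enzyme or receptor, and delivery of mitochondria to lysosomes is our drain. Division matters little in half an hour, so arresting it won't help. In activated CD8+ T cells, autophagy dims a subset within thirty minutes to two hours, making fast turnover resemble low synthesis. In B cells, that is only a suspicion.

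So run a pilot first. Wash cold and read immediately. Return aliquots to 37°C with 20 nM bafilomycin A or vehicle, and read at 30, 60 and 120 minutes, subtracting time-matched tag-negative background. If every subset's signal holds, keep the washout. If it falls, measure synthesis at time zero and treat the rest as a chase, with protection by bafilomycin pointing to lysosomal clearance.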